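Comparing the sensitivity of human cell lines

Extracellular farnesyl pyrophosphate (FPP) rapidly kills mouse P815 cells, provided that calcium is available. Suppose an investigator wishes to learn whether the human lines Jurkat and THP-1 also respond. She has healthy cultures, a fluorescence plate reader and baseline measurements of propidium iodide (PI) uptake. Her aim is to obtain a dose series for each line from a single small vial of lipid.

A PI signal reflects the FPP that reaches the cells, which may be less than the amount pipetted. Calcium permits killing but can also precipitate FPP, so an ordinary physiological buffer may waste lipid and make a responsive line seem insensitive. The two additions are therefore separated in time.

Cells are washed twice in calcium-free PBS and plated at 100,000 per 80 µL of 0.9% NaCl with 2.5 µg/mL PI. After a baseline reading, each well receives 20 µL of 5× FPP in saline. Ten minutes later, CaCl₂ is added to 2 mM. Fluorescence is followed for an hour and divided by baseline, alongside controls lacking either FPP or calcium.

For P815, the expected threshold is around 10 µg/mL, some three to six times lower than in Tyrode's buffer. Each human line needs its own titration. Precipitation remains a likely explanation for the saving, not a proven one, and a pilot should compare both orders in one buffer. Questions about potency in tissue require calcium throughout.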